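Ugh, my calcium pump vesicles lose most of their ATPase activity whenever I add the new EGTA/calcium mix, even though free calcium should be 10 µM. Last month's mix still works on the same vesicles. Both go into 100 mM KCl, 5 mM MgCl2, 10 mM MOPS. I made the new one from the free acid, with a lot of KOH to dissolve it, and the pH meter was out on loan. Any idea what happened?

My best bet is that the new mix is at the wrong pH and is overwhelming your 10 mM MOPS. With that much KOH, it is probably too alkaline. EGTA's apparent calcium affinity rises nearly a hundredfold between pH 7 and 8, so your intended 10 µM could be well below 1 µM. It could also be too acidic, since each calcium that binds releases about two protons, and low pH slows the pump directly.

The other candidate is the calcium to EGTA ratio. At 10 µM free calcium and pH 7, EGTA is about 96% saturated, so a few percent error matters. Damp calcium chloride leaves you short, while EGTA that is less pure than assumed leaves calcium in excess, although it takes hundreds of micromolar to inhibit much.

To tell them apart, make up the complete assay buffer with each mix and compare the pH, using narrow-range strips if the meter is still away. If they differ, match the new one to the old and reassay. If the pH matches or activity stays low, add CaCl2 in steps of about 2% of the total EGTA concentration. Recovery means calcium was too low. If that doesn't help, try similar steps of EGTA in a fresh sample.

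To rescue the stock, bring it to your assay pH with HCl or KOH once you have a meter. If that takes a lot of acid, remake it to avoid the extra salt. Allow roughly two KOH per EGTA to dissolve it and about four in total once it is loaded with calcium. Use a commercial calcium standard solution, and set the pH after the calcium is in. Raising MOPS to 30 to 50 mM will make the assay more forgiving.

Meanwhile, use last month's mix and save some as a reference. If the remake also disagrees with it, compare free calcium in both with a calcium electrode or a low-affinity indicator.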